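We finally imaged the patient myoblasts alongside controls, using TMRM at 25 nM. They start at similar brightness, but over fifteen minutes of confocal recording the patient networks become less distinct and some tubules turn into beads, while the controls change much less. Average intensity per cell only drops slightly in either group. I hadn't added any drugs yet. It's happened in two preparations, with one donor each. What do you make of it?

My best bet is that the imaging is injuring the mitochondria, and the patient cells are more susceptible. Illuminated TMRM generates reactive oxygen species, which can cause depolarisation and beading. Released dye lingers in the cytoplasm, so the network fades while the cell average barely moves.

The quickest test is to record one field as before and image others in the same dish only at zero and fifteen minutes. If only the recorded field deteriorates, it's the light. Try a quarter of the laser power, a frame every 30 seconds and 5 to 10 nM TMRM, equilibrated for 30 to 45 minutes and kept in the bath.

If the other fields bead too, suspect stage conditions and check temperature, pH and whether the imaging medium lacks their usual glucose or pyruvate. Should it persist, mitochondrially targeted GFP without TMRM will show whether the dye contributes.

Reanalyse your existing movies for the ratio of mitochondrial to nuclear TMRM signal and time to first beading. Get a stable baseline before adding drugs, and finish with FCCP to define the depolarised signal.

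The susceptibility could be a real phenotype, but with one donor each you can't separate disease from donor variation. Match passage and confluence, then add donors or an isogenic control.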